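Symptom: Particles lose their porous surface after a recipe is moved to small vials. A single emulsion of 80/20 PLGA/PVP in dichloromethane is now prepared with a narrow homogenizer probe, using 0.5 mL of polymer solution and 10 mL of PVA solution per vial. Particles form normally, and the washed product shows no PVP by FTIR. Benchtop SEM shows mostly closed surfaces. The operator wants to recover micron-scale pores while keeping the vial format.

Likely cause: The vials contain too much oil for their water, at 5% v/v. Micron-scale pores form in a tight band near 2–2.5% and largely disappear once the ratio reaches 3%.

Remedy: Correct the volumes before adjusting the blend.

1. Calculate the dose as 0.02 × aqueous volume, which gives 200 µL per vial. Deliver it with a glass syringe, since an extra 100 µL is enough to overshoot.
2. Set up vials with 150, 200, 250 and 300 µL. The band is not widely verified, and a different probe or evaporation rate may move it.
3. Process the vials identically, then size the pores on several particles from each by SEM.
4. Adopt the dose giving the widest pores, and recheck it after any change in polymer grade or concentration.

Caution: Dropping to 100 µL so that all the solvent dissolves is an overcorrection. Water saturates at approximately 1–1.5% dichloromethane, and the best pores form somewhat above that level. Below it, expect submicron pores that alkaline etching will not dependably enlarge. A finely pitted surface can therefore signal either a shortage or an excess of oil.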